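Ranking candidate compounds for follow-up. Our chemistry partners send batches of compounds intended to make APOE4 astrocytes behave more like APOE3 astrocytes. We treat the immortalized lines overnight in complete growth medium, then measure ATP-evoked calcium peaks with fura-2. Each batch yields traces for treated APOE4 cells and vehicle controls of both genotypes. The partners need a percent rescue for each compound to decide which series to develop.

1. Include 10% fetal bovine serum in every wash, bath and ATP solution. Without it, APOE3 peaks more than double within minutes, reaching APOE4 levels and leaving no gap to rescue.
2. Confirm that the vehicle controls separate, since this behavior is documented in only one cell-line pair.
3. Calculate rescue from peak rises as 100 × (APOE4 vehicle − APOE4 treated)/(APOE4 vehicle − APOE3 vehicle). Standard saline pushes that denominator toward zero.
4. Run five-minute serum withdrawal as its own control, excluded from the ranking, because it shifts the APOE3 reference.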